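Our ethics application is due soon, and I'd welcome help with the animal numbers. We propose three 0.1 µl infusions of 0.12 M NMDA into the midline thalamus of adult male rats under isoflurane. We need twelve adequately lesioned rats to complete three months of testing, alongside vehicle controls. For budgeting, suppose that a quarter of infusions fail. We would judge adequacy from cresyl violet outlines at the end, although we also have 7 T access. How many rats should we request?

On your assumption, 12 ÷ 0.75 gives sixteen NMDA surgeries on average. That figure depends on classifying lesions properly. Low-magnification cresyl violet gives about half the volume found with the neuronal marker NeuN, and reads smaller after months, so your plan risks rejecting useful rats. It also puts every failure through three months of testing. I would write the application around these steps.

First, request a few additional NMDA and vehicle rats for a pilot, because results are not the same in every lab. Scan them at one and 24 hours, since the signal may emerge later in your setup. At three months, trace neighbouring NeuN and cresyl violet sections blind, and confirm neuronal loss at high power where they conflict. Choose a scan cutoff and test it on new rats before using it to exclude any. Keep to histology alone if neither scan identifies the lesions.

Second, give each study rat a T2-weighted scan at one hour, or at 24 hours if the pilot requires it. Turbo-RARE with TR 2000 ms, effective TE 48 ms and 0.3 mm slices is suitable. Multiply the summed bright areas by the slice spacing. Under pentobarbital, your dose typically gives about 6 mm³ or more in successes and less than 2.5 mm³ in failures. Withdraw probable failures by your own cutoff, and stop operating once enough rats have passed. Never enter these volumes as lesion sizes, because they average about five times the final value and scatter widely.

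Third, judge final adequacy with NeuN. Incubate blocked 40 µm sections in mouse anti-NeuN at 1:2000 for 18 hours at room temperature, follow with biotinylated secondary at 1:500 for an hour, and detect with peroxidase. Trace the NeuN-free area on every fourth section and multiply the sum by 0.16 mm. Use more sections if the coefficient of error passes 7%.

Request sixteen NMDA rats plus controls, the pilot and a stated reserve for extra losses, and release the reserve only as needed.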